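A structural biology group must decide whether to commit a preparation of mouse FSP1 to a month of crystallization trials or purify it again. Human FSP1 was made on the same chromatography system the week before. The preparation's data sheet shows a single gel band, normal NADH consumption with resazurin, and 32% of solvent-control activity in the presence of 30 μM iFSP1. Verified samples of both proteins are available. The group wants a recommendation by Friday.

Question 1. Does the inhibition justify purifying again?

No. It is tempting to blame human carryover, because iFSP1 is human-specific in cells. However, its IC50 in this assay is about 13 μM for purified mouse enzyme and 0.33 μM for human. With a Hill slope of 1, fraction remaining = 1/(1 + [I]/IC50), so pure mouse protein should retain about 30% at 30 μM.

Question 2. Which measurement would better support the decision?

Test near √(0.33 × 13), or about 2 μM. Mouse enzyme should keep roughly 86% of its activity and human enzyme 14%. Partial inhibition at 30 μM is only weak evidence of species.

Question 3. When can crystallization begin?

The quoted IC50 values come from one laboratory, so titrate both verified samples over about 0.01–100 μM, solubility permitting, at fixed substrate concentrations. Adjust the dose from those curves, and establish nonoverlapping ranges in independent runs. Proceed if the preparation falls within the mouse range with both references on the plate. Resolve an intermediate result by full titration or intact mass.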